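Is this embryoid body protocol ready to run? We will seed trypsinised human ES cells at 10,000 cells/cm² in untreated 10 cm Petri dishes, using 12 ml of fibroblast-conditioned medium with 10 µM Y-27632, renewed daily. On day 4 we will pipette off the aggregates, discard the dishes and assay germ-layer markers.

Your harvest relies on cells staying afloat while a survival drug acts on the machinery that shapes their contacts. Such a drug can change where cells live as well as how many survive, and a collection step may then miss them.

Blocking ROCK loosens myosin II-dependent junctions and, for reasons still unresolved, allows attachment in your medium. You would probably collect very little, blame the line, and throw most of the cells away with the dishes.

So the protocol needs changing. Sparse human ES cells in conditioned medium with continuous 10 µM Y-27632 stick to untreated polystyrene and self-renew, mostly as separate cells. For embryoid bodies, switch to unconditioned medium, leave out the inhibitor, and raise the inoculum to about ten million cells per untreated 10 cm dish.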